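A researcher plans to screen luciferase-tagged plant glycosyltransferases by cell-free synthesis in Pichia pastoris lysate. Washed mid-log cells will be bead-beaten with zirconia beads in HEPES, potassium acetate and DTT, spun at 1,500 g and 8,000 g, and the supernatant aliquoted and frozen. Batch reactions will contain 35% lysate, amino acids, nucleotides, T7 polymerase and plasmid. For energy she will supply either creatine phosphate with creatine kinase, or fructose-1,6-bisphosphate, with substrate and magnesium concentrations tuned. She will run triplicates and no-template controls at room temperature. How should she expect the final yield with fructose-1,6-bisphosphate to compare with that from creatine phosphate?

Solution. Final yield in a batch reaction depends on how fast translation runs and how long it lasts. Creatine phosphate comes with its own purified enzyme and regenerates ATP immediately. Fructose-1,6-bisphosphate relies on the lysate, so the first step is to establish whether this preparation can metabolise it. Glycolytic enzymes are abundant and soluble, and they will remain after an 8,000 g spin. The substrate also enters below both ATP-consuming steps, avoiding any start-up cost.

The next requirement is NAD and a way to reoxidise it. A dialysed or gel-filtered extract might fail here, but hers is frozen directly and keeps its small molecules, although diluted. Pichia ferments less vigorously than baker's yeast, yet it has pyruvate decarboxylase and alcohol dehydrogenase, and the gentle clarification may leave respiratory membrane fragments too. Glycolysis should therefore operate, with cofactor dilution at 35% lysate being the main uncertainty.

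Duration then becomes decisive. Such a crude extract retains ATPases and phosphatases that drain energy regardless of translation. Creatine phosphate supplies one ATP per molecule and ultimately releases one phosphate for each, so it tends to run down quickly while tying up magnesium. Fructose-1,6-bisphosphate can supply four ATP while releasing two phosphates overall, halving that burden per ATP. Tuning the starting magnesium accommodates chelation by either substrate, but cannot fully correct for phosphate that accumulates later. This favours a longer productive period with the sugar.

Finally, luciferase could report leftover ATP as well as protein if it is the firefly enzyme. Dilution into ordinary assay reagent containing excess ATP makes that effect small, so it should not decide the ranking.

She should expect fructose-1,6-bisphosphate to give a final yield at least comparable to creatine phosphate and probably higher, perhaps after a slower start. Confidence is moderate, since weak NAD recycling could reverse the order. The one precaution is to compare yields only after both reactions have plateaued, because an early reading would favour creatine phosphate.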